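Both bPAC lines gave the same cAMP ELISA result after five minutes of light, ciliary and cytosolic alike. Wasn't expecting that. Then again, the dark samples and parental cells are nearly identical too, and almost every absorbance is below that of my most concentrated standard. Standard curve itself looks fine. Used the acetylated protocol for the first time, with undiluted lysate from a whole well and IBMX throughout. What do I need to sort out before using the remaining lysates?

You need to find the right dilution, because your samples are almost certainly above the assay's range. In a competitive ELISA, lower absorbance means more cAMP, so readings below your top standard sit on the flat end of the curve, where everything looks alike. Acetylation makes the assay roughly ten or more times as sensitive, and undiluted lysate with IBMX can easily saturate it even in parental cells. This run says nothing yet about whether the lines differ.

Keep the lysates aliquoted at -80 °C and run a small pilot with one parental and one illuminated bPAC sample, which should bracket the range. Try 1:10, 1:100 and 1:1,000 in the same diluent as the standards. I'd switch to the non-acetylated protocol with its own standards, adding a 1:3 dilution for the parental sample. Keep acetylation only if basal levels prove too low, and then treat standards and samples identically, after dilution. Aim for about 20 to 80% of maximum binding, expecting lit samples to need more dilution than dark ones.

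The other possibility is that acid or detergent in the lysate is suppressing binding, which also looks like high cAMP. Include lysis buffer with IBMX but no cells, which should read like the zero standard. If it reads low, match the standards to that buffer and neutralise or dilute as the kit directs. Two dilutions of a sample should give the same corrected concentration. If they don't, dilute further and check recovery of a cAMP spike.

Once the pilot works, run the rest in duplicate and normalise to protein. If lit and dark bPAC samples still match, compare them with the parent. Both being high suggests stray light or dark activity, so repeat under dim red light, while both being basal points to expression or illumination. Bear in mind that IBMX lets cAMP accumulate and spread, so these lysates can show that each cyclase works, but not where its signal stays.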